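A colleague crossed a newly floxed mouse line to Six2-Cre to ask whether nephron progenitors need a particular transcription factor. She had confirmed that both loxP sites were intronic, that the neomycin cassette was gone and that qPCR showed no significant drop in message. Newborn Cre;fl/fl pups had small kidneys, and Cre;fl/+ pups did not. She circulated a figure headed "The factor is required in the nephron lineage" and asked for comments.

The heading is premature. An allele can pass all three of her checks and still make almost no protein without Cre, because introns can hold control elements and qPCR measures only a fragment of RNA. That body-wide recessive defect would produce the same figure. She should examine kidney anatomy and progenitor protein in stage-matched Cre-negative fl/fl animals alongside fl/+ controls. If both are normal, her heading is supported. If these animals are partly affected, only the extra defect belongs to Cre. If they resemble her mutants, the site of action remains unknown.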